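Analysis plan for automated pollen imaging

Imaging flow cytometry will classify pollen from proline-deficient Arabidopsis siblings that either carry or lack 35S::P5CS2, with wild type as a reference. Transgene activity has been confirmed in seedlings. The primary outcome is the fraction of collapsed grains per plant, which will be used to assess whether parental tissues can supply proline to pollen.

A quick comparison could report failed rescue when the transgene had merely gone silent at flowering. Excluding silenced plants could remove every carrier. Half of each genotype will therefore receive 100 mM NaCl twice weekly from flowering onset through final sampling, which can restore floral proline. As evidence is limited, we will verify recovery in at least three inflorescence samples per group. Negative results will count only if salted carriers clearly exceed salted noncarriers in proline and approach unstressed wild type. We will image pollen formed during treatment, reducing the dose if wild-type grains deteriorate.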